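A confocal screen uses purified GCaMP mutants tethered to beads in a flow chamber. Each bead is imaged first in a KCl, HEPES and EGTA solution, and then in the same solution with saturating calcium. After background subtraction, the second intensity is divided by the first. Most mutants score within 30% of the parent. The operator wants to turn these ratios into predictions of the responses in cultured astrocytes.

Let a bead carry N molecules, each giving signal b without calcium and s at saturation. The measured ratio is R₀ = Ns/Nb = s/b, so loading cancels.

Cytosol adds roughly 0.5–1 mM free Mg²⁺, which binds calmodulin and can multiply b by a factor M while leaving s unchanged. The relevant range is therefore R = s/(Mb) = R₀/M. For mutants A and B, it follows that

R(A)/R(B) = [R₀(A)/R₀(B)] × [M(B)/M(A)].

The screen measures only the first bracket. The second does not cancel: a single mutation can shift M severalfold, overwhelming a 30% difference in either direction.

Before discarding anything, therefore, perfuse both solutions again with 1 mM free Mg²⁺, allowing for chelation. Obtain M from the two calcium-free images, confirm that saturation is unchanged, and rank by R.

Resting calcium c activates a fraction θ = cⁿ/(Kdⁿ + cⁿ), multiplying the baseline by 1 + (R − 1)θ. Hence maximum ΔF/F₀ = R/[1 + (R − 1)θ] − 1, with Kd and Hill coefficient n also measured in magnesium.

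Few sensors have been characterized this way, so verify the ranking in astrocytes.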